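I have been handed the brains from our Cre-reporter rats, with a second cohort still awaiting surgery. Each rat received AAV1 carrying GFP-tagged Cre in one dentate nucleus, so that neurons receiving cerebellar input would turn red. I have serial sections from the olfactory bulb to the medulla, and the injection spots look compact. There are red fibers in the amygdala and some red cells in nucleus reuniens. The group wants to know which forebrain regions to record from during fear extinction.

Normally I would confirm that the spot lies inside the dentate and credit everything red to the cerebellum. But the spot does not show everywhere the fluid went. Fluid favors white matter, and the dentate's outflow, the superior cerebellar peduncle, passes through the parabrachial nucleus. Neurons infected there would label their own targets, which include both reuniens and the amygdala. A little Cre turns the reporter fully on, so false targets would look convincing, and they could recur in every rat.

Here is what I need to do.

First, I will follow the peduncle rostrally and examine the whole parabrachial nucleus on the injected side, out to its external lateral part. I will also check the adjacent cerebellar, vestibular, and cochlear nuclei.

Red parabrachial cells alone will not settle it, because they receive real cerebellar input. I will image their nuclear GFP alongside the injection core and ventrolateral thalamus without changing settings. As a rough guide, faint nuclei like the thalamic ones fit transsynaptic transfer, while core-like nuclei suggest direct infection.

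Next I will score reuniens cells, dense ipsilateral central and basomedial amygdala fibers, and, more tentatively, suprachiasmatic cells. Rats with substantial parabrachial infection or strong labeling of its outputs come out. For the rest, I will log trace infection and see whether surprising targets follow it.

Then I will compare the map with conventional tracing. Contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate. Stray cortical or striatal somata might reflect two synaptic crossings, and area postrema cells might reflect virus in the blood.

The next cohort gets small, dorsal injections, even if that misses some targets. The evidence for this leak is qualitative and from mice, with an inferred route and no validated volume or cutoff. Both regions could still be real targets, but they stay unresolved until retrograde tracing from them labels dentate neurons.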